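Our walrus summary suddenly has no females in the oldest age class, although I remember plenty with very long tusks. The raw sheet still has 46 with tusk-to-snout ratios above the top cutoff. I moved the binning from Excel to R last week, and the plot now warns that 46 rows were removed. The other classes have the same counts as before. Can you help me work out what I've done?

Most likely your breaks in cut() stop at the top cutoff. R returns NA for anything beyond the last break, whereas an Excel IF or approximate lookup usually leaves the top class open. That would lose exactly those 46 females and leave the other classes unchanged.

Using your own column names, run table(df$age_class, useNA = "ifany") straight after binning and again just before plotting.

1. If there are 46 NAs straight away, end the breaks with Inf. For four classes, use cut(df$ratio, breaks = c(0, c1, c2, c3, Inf), labels = labs, right = FALSE), with your three cutoffs and four labels. Setting right = FALSE puts values exactly on a cutoff into the older class, so check that matches your Excel rule. If you used case_when(), add the missing top condition.
2. If the NAs appear only later, the oldest label probably doesn't match in a factor() call or join. Make the spelling and spacing identical.
3. If all 46 are correctly classed both times, the plot is excluding them. Remove xlim(), ylim() or scale limits, and use coord_cartesian() to zoom.

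Afterwards, you should have 46 in the oldest class and no warning. Add stopifnot(!anyNA(df$age_class[!is.na(df$ratio)])) before plotting to catch a recurrence, and check the males if they went through the same code.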